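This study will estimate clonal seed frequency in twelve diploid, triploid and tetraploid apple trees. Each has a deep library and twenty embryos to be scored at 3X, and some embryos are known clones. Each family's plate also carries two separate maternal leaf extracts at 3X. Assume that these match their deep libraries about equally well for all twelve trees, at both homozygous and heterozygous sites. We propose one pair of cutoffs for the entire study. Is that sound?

The plan is sound. Pooling goes wrong when a mother's DNA, sequenced shallowly, matches her deep library much worse than other mothers' DNA matches theirs. Some tetraploid apples do this, and their clones then appear outcrossed. Here the leaf extracts test that directly, and all twelve trees agree. No family needs its own baseline, so the analysis will proceed as usual.

1. We will accept low-coverage calls supported by at least 10, 11 or 12 reads in families of diploid, triploid or tetraploid mothers, respectively. Deep-library calls will need 15 reads. We will retain one SNP in every 1,000 bp.

2. Each embryo and leaf sample will receive two match scores against the maternal deep library, one for her homozygous sites and one for her heterozygous sites. Samples with fewer than 50 sites in either class will be left unscored.

3. The leaf samples from all twelve mothers will be pooled with the known clonal embryos as one calibration set.

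4. Both cutoffs will come from fifth-percentile quantile regression on that set. The heterozygous cutoff will vary with coverage and take its baseline from the known clones. Because the set includes such clones, no further downward adjustment is needed.

5. Embryos meeting both cutoffs will be counted as putative clones, and those far below will be read as non-clonal. The report will note that each cutoff excludes about 5% of true clones by design, so narrow failures are weaker evidence.

6. Each tree's clonal frequency will be its putative clones divided by its scored embryos, reported with the counts and a binomial confidence interval.

A tetraploid family whose embryos all fall far short will be read like any other, since its mother's own DNA reaches the common standard. Relaxing its cutoffs would only risk false clonal calls. We will apply the single pair of cutoffs to all twelve families.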